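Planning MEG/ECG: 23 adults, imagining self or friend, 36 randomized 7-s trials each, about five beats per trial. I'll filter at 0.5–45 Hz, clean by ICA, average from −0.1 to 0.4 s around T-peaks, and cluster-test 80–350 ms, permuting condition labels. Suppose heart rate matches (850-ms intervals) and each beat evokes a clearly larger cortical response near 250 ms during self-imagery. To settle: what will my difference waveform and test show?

With 36 trials per condition and about five beats each, I'll average roughly 180 epochs per condition per person. Activity at a fixed delay from the T-peak keeps its amplitude, while independent noise falls roughly thirteenfold, or somewhat less because beats within a trial are correlated.

At 850-ms intervals, with the T-peak roughly 300 ms after the R-peak, the next R-peak arrives about 550 ms after time zero. That is outside both my epoch and my test window. Matched heart rates also mean that overlap from neighbouring beats has the same timing in both conditions.

Could slow imagery-related activity, unrelated to the heart, survive averaging and pose as the effect? A sustained offset between conditions would survive in unfiltered data, because every epoch would carry it. Here, though, the 0.5 Hz high-pass strongly attenuates shifts lasting several seconds. Faster ongoing rhythms meet the heartbeats at varying phases and mostly cancel, even if their power differs between conditions. Any remnant of trial-locked activity would be smeared across the epoch, with no reason to peak 250 ms after the T-peak. It would be a small, broad background beneath a clearly larger response on every beat, so it won't change the outcome.

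The evoked response itself passes the filter largely intact and falls well inside 80–350 ms. Swapping condition labels within participants destroys its consistent direction, so the real cluster should exceed nearly all the permuted ones.

My self-minus-friend waveform should therefore sit near zero early in the epoch and show a distinct deflection around 250 ms, with its sign depending on which side of the source each sensor lies. The test should very likely return a significant cluster spanning that latency over neighbouring sensors, reflecting the larger heartbeat-evoked response during self-imagery.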